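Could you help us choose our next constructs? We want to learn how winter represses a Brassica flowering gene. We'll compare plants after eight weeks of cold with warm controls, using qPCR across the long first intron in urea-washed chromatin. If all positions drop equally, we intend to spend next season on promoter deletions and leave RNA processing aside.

An even drop would not justify that choice. In a long plant intron after prolonged cold, chromatin can lack the slope expected from faster splicing, so check your gene before committing.

Tile total and chromatin RNA from one harvest. Start with warm total RNA, calibrated against genomic DNA. A 5'-to-3' decline means lariat degradation outpaces elongation, and with those speeds unchanged, a 3'-rising cold/warm total ratio means slower splicing. A flat or rising control means the two gradients could cancel.

Fit both ratio profiles using S(x) = F × [(L − x)/v + 1/ks + f × x/kd], where x is position, L intron length, F initiation rate, v elongation speed, ks splicing rate and kd lariat degradation speed. Set the lariat fraction f to 1 for total RNA, and fit one chromatin value across conditions. Constrain v by polymerase profiling, and compare f = 0, free f and changing kd.

Estimate splicing separately by multiplying each condition's spliced/unspliced ratio by its measured mRNA decay rate. Concentrate on the promoter if this estimate is unchanged and both fractions' ratios are flat. If it agrees with the fits on a splicing shift, include processing constructs.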